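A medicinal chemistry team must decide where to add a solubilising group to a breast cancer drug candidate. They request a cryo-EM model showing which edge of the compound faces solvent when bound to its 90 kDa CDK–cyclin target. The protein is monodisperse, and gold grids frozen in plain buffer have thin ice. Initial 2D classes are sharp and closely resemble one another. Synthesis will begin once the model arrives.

**1. Can these grids be trusted to guide synthesis?**

They cannot yet. Similar classes may mean that most particles present the same face. Density would then stretch along that direction, allowing a wrong ligand pose and a wrong attachment site. More movies would mostly repeat that view.

**2. Why not simply tilt the stage?**

One view tilted by θ samples a fraction sin θ of Fourier space. At 30°, half remains unmeasured, and the beam crosses more ice. It is better to broaden the views in the specimen.

**3. What should happen before the chemists receive coordinates?**

Refreeze the drug-bound complex at 0.4 mg/mL with 200 µM of a short, lysine-rich cryo-EM additive peptide. Support for this remedy is narrow, so include peptide-free grids. Refine at least 500 movies from each in 3D, comparing viewing angles and resolution by direction. Collect fully only when views are widespread and streaks are absent. Finally, consider whether any density near the compound belongs to the additive before choosing the exposed edge.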